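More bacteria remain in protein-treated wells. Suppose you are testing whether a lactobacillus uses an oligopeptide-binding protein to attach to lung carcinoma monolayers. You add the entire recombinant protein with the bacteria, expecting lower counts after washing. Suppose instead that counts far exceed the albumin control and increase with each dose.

Likely cause: The added protein is tethering bacteria to the monolayer. Lactobacillus plantarum Lp_0018 does this by binding both surfaces, which multiplies adhesion some ten to thirty times at 10 µg/ml. Adding more only increases the effect.

Diagnosis: Measure binding of tagged protein to bacteria alone and to carcinoma cells alone. Do not dismiss a dim bacterial signal. Examine the suspension under a microscope, as aggregates are a possible contributor.

Remedy: If both partners bind, express the substrate-binding domain without the N-terminal region. Accept the construct only when bacterial binding is gone and host binding remains, adjusting its ends as needed. Repeat the assay with three treatments at 10 µg/ml each: this construct, the entire protein and albumin.

Interpretation: With Lp_0018, truncation abolishes the increase and usually leaves adhesion at about one third to three quarters of control, although a given line may stay at control level. If yours stays there, a larger dose or different cells are worth an attempt. Retain the candidate until you have tried that.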